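It is tempting to conclude that a bacterial kinase needs tail phosphorylation when replacing its tail tyrosines with phenylalanine lowers polysaccharide output. Yet phosphorylation can actually inhibit production. The replacement probably also breaks a contact between subunits, just as phosphorylation does. A customary mutation can thus change something besides the property it is named for.

Consider how this applies to a construct for structural work.

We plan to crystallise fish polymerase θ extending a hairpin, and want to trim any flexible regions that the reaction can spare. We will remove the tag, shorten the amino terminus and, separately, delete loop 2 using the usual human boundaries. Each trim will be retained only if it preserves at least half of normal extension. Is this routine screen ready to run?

The usual deletion, like the phenylalanine replacement, is named for one loss but causes two. Flexible residues correspond to the phosphorylation sites, and a primer contact to the contact between subunits. Here the error is exaggeration rather than reversal: the trim will fail, and we will keep a mobile loop that may hinder crystallisation, believing that extension requires it.

The 44 deleted residues end with R2448, a hinge arginine that touches the primer. A 43-residue deletion that keeps it extends a short hairpin about as well as wild type. The screen should therefore be revised to include this add-back and an interior deletion sparing both hinges, with R2448A in the intact enzyme to test the contact directly. Compare them over a thousandfold enzyme range on the hairpin intended for crystallisation, and take an active deletion that retains the arginine into the crystal trials.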